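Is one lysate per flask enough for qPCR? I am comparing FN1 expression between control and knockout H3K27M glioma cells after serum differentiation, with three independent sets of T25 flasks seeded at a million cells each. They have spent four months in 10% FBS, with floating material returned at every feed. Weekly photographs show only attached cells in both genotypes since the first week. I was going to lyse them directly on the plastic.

Your controls have gone four months without regrowing spheres, even with floating material retained. Whole-flask sampling misleads when controls re-form spheres after the die-off, because those spheres can retain a factor that their attached neighbors silence. Your flasks have no sphere fraction to separate, and you have waited long enough. Go ahead and rinse, lyse on the plastic, and compare FN1 across your three replicates using stable reference genes. Report it as expression in adherent, serum-grown cells. The lack of spheres says nothing about the gene's role in stemness.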